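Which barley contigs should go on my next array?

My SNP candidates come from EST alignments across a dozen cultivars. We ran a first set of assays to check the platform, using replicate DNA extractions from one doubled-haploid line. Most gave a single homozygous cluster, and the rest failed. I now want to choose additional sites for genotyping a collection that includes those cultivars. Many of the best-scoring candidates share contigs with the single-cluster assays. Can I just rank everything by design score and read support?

Predicted SNPs on one contig often depend on the same reads, so read errors or a rare haplotype can make several of them misleading at once. That is why a site that proves monomorphic across a broad, relevant sample normally sends its contig to the bottom of the list.

Your run, however, contained one doubled-haploid line. A working assay at a single-copy locus should give one homozygous cluster in that material, however variable the site is among cultivars. Those calls say nothing against the alignments, so go ahead with your ranking.

Use design score and read support across all the contigs, preferably choosing minor alleles seen in more than two reads from different cultivars. Bear in mind that this favours common alleles. Where an assay failed, keep the replacement away from its oligo sites. Keep the working assays under consideration too, since you have yet to test them for variation. Once the collection is typed, calculate assay success and the polymorphic fraction of working assays, and multiply them to get your yield.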